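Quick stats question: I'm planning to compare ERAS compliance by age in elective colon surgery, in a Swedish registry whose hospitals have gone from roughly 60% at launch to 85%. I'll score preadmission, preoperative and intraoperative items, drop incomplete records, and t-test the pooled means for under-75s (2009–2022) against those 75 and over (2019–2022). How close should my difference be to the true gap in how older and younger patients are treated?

I'll trace a compliance score from the operating list to the final mean. It starts as care delivered in a particular hospital in a particular year, and that care has improved by about 25 percentage points. An early patient therefore carries a lower score regardless of age.

Next the record has to survive the completeness filter. If undocumented items tend to be undelivered ones, dropping those records raises compliance. That distorts the gap only if it acts differently by age, which might plausibly be worth a point or two, so I'd compare exclusion rates.

Then the scores are pooled, and the year gets left behind. The younger mean includes a decade of earlier practice that the older mean lacks entirely. For that to be harmless, nearly all the improvement would have to precede 2009, or nearly all the younger patients would have to be recent. With a roughly steady rise, I get about 73% for the younger group and 82% for the older, even with identical treatment. Growing enrolment or an early plateau would shrink that, but several points would probably remain, as much as any likely age effect. The t-test would simply make this artefact look convincing.

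So I wouldn't expect your difference to be close. It will probably favour older patients by roughly 5 to 10 points too much, enough to hide or reverse a real disadvantage. Restrict both groups to 2019–2022, score the same items, and compare them adjusting for hospital and year of surgery.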